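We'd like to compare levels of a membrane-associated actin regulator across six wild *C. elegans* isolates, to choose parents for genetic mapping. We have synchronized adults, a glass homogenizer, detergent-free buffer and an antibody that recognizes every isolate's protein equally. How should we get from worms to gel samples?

Your target is attached to things that sink, so any cleanup could discard it selectively and leave an unrepresentative remainder. Purifiers meet this with the immune protein BAFF: mixed with excess soluble receptor, it precipitates on ice for unknown reasons, and a cold spin removes nearly all the complex.

In your buffer, even 1,000 rpm can pellet a large, genotype-dependent share, enough to mimic a twofold loss. You could end up mapping localization while calling it abundance.

Boil about 100 adults per isolate in 60 µl of SDS buffer, and load a quarter without clearing. If you also spin homogenates, regard that as fractionation: resuspend each pellet to its supernatant's volume and blot equal volumes. Choose parents from the uncleared totals.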